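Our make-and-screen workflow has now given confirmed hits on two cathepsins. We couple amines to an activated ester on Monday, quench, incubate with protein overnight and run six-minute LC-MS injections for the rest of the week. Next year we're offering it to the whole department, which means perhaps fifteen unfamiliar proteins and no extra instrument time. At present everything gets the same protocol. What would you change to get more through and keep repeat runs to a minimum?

I would add a short qualification run for every new protein and shorten the injection cycle. The first prevents most repeats, while the second creates the capacity.

Ask each group for the exact construct sequence, buffer composition and about 100 µg of protein. Check its spectrum at 0.5, 1 and 2 µM, then test it after two hours and overnight with DMSO, quencher alone, quenched and unquenched amine-free reaction blanks and a dozen representative products. Proceed only with conditions where the mass is explained, the signal survives and the blank gives little labelling. Exchange troublesome detergents and thiols out beforehand. Use the results to assign one of three standard protocols: short incubation for reactive proteins, cold for fragile ones, and overnight for stable, slow ones.

If you quench with hydroxylamine, make that a choice for each protein too. Some lose their MS signal with it even when close homologues do not, though how often is unclear. Screen those unquenched, provided the unquenched blank leaves the protein mostly unmodified. Otherwise, use less ester or purify the products. Leftover ester can acylate protein, so keep reagent-only wells, reject multiple labelling, and rank hits only within one protein and quench condition.

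Percentage labelling rarely needs much chromatography, so try a 1.5 to 2 minute desalting method on a short C4 cartridge, diverting salts to waste. That takes a 384-well plate from about 38 hours to 10 to 13. Validate it on a cathepsin plate, including carryover, and keep the six-minute method for difficult proteins. If capacity is still short, pool four or five products with well-separated masses, but only for proteins with clean spectra and low hit rates, because compounds compete and crude reagents add up.

Stop the protein incubation at a fixed time too. Unless you already do, Friday's samples have reacted for days longer than Tuesday's, which distorts rankings. Add formic acid to about 0.5% and chill, checking during qualification that protein and adducts tolerate the wait. Otherwise, stagger the incubations.

Make the library in larger batches, check conversion and storage stability, and freeze single-use plates unquenched, quenching just before use for tolerant proteins. Spin assay plates before loading, put a control in every 24 wells, and have the queue stop if its signal halves. Process data daily and repeat only failed wells. Finally, leave about 15% of instrument time unbooked for those repeats and for confirming hits with purified compounds, so that one awkward protein does not delay everyone else.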